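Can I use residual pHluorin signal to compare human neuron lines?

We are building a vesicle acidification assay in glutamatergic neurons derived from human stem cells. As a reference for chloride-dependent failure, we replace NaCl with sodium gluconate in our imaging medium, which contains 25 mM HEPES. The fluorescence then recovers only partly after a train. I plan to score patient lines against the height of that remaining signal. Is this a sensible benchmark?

First test whether that signal survives dropping HEPES to 5 mM or switching to methanesulfonate. Run chloride, gluconate and methanesulfonate at both buffer strengths.

Once chloride is scarce, the buffer enclosed in a retrieved vesicle can dictate how acidic it gets. Your benchmark might therefore reflect the medium, even with HEPES identical throughout.

The more dependable consequence of chloride removal is slowing, so fit the decay of fluorescence protected from a rapid pH 5.25 wash. Use that rate if slowing holds across substitutes and buffers. This guidance comes from limited hippocampal culture work and needs confirming in your cells.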